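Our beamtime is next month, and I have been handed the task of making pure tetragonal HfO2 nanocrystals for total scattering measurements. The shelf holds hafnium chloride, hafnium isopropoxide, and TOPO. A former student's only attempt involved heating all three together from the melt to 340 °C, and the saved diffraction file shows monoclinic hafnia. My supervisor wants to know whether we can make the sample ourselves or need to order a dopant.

If I answered quickly, I would wrongly say that we need a dopant. That monoclinic product reflects the gradual warm-up, which probably lets rods nucleate before full temperature is reached. I will preheat 10 g of degassed TOPO to 340 °C, then add the premixed dry precursors, 2 mmol apiece, in one shot. I need strong stirring, counterflowing argon, a shield, and the hood. This should produce tetragonal dots, which I will verify by diffraction. Should we want them a bit smaller, addition at 390 °C will do that without losing the phase.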